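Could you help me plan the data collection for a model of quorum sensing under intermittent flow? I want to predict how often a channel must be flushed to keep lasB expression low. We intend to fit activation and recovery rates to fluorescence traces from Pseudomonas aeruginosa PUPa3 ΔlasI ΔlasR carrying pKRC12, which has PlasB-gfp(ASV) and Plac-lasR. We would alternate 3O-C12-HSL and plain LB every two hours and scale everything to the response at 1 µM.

Change the host before collecting anything. In PUPa3, pKRC12 provides no detectable LasR activity, so expect the double mutant to give you flat traces. Your model also needs a verified maximum and much longer recordings.

1. Use ΔlasI with chromosomal lasR intact. Labs have had different outcomes with Plac-lasR, which does rescue some clinical lasR mutants, so check your own materials. Follow fluorescence and OD in both hosts for at least six hours, with signal and with solvent. If only ΔlasI responds and the deletion is essential, verify the cassette's sequence, then try a promoter validated in your strain. Poor lac promoter activity is only a candidate explanation.

2. Establish the maximum. If 1 µM is below saturation, treating it as full activation will distort your fitted sensitivity. Cover about 1 nM to at least 10 µM in logarithmic steps, confirm a plateau, and then sample closely around the midpoint.

3. Record induction for six hours or longer. Fluorescence rises for about five hours, and cells start crossing an ON threshold roughly two hours later at 10 nM than at 1 µM. Keep both intensity and fraction ON, since the fraction levels off sooner at the higher dose. Measure growth too, because cell cycles there are about twice as long.

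4. Measure recovery separately after low and high doses by switching to signal-free LB until fluorescence reaches baseline. Expect it to hold for about an hour after 10 nM and about five after 1 µM, with many more hours of decline. Two-hour gaps would merge successive responses.

5. Keep fluorescence and transcription separate in the model. GFP(ASV) has a half-life near six hours in PUPa3, but the contributions of protein stability, continued transcription and growth dilution to recovery remain unresolved.

Fit the ΔlasI traces, space pulses by the measured reset, and present the flushing interval as a prediction for reporter fluorescence.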